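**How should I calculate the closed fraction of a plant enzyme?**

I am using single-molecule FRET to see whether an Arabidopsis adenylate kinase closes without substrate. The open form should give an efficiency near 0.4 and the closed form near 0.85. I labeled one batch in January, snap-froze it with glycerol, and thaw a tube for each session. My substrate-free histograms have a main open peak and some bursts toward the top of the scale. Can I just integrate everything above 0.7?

**Best answer**

Measure some freshly labeled, never-frozen enzyme before you call those bursts closed. With EF-Tu carrying ATTO 488 and Alexa Fluor 647, freezing and thawing sometimes creates a population at 0.9–1, despite flash-freezing in 25% glycerol. Whether your kinase does this is unknown, but your integral would include it. A rare state is especially vulnerable, since an artifactual fraction f turns a true fraction p into f + (1 − f)p.

Label a small batch just before your next session and keep it on ice, protected from light. Record replicates under your most open condition, select doubly labeled molecules, and calculate the fraction above 0.9. Then measure a thawed tube identically. If it is higher by more than the fresh replicates vary, use fresh protein for your answer. Also confirm that a ligand known to close the enzyme still shifts the histogram.

Do not just chop off the top bins, because real closed molecules land there too. Check each backup you thaw, as one good tube cannot vouch for its neighbors. Once thawed samples have repeatedly matched fresh ones, freezing is fine for your enzyme.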